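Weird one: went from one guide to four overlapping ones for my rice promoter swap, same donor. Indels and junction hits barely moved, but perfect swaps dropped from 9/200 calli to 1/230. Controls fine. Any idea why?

Most likely, at least one added guide cuts your donor or the finished swap. A donor designed to escape the original guide isn't necessarily protected against the other three. I'd consider these causes, in order:

1. Correct swaps are being recut. The resulting small indels still give junction bands but spoil the perfect sequence. Drop the offending guides, or disrupt their PAMs or seeds in the donor, avoiding promoter motifs.

2. The donor is being cut before repair. A target within a homology arm can favour end joining on that side, leaving one correct junction and one messy one. The same fix applies.

3. The extra guides themselves are hindering precise repair. When one guide already works well, more may add no cutting yet reduce perfect events while junction hits hold steady. Crowded Cas9 complexes might obstruct repair, or staggered cuts might leave ends that match your arms less well. This varies between loci and labs and may not hold in rice, but I'd suspect it first if none of the guides matches the donor.

The quickest check is to search all four targets, with PAMs, against the donor and intended allele. Then sequence both junctions from about ten imperfect calli. Small indels at a new guide's site suggest recutting, whereas duplicated arms or backbone suggest donor capture by end joining. To check the third cause, rerun one and four guides side by side with a donor that none can cut, scoring full-length swaps with primers outside both arms.

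I'd go back to the single guide, since overlapping guides may compete for the same DNA and haven't increased your editing. If the original nine calli are still healthy, regenerate them now.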